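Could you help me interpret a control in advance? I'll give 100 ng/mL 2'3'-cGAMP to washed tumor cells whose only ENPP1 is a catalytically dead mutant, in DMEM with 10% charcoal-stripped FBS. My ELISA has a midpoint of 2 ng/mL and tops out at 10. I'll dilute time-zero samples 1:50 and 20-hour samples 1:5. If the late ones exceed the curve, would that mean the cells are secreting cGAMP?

Your smaller dilution builds in a prediction, namely that a refined product will act as the crude one does. But knowing what a refining step is meant to remove doesn't tell you which enzymes still work afterwards.

You seem to be allowing for the serum to destroy nine-tenths of the dose. If it destroys none, 1:5 gives 20 ng/mL, twice your top standard, and you'd be calling your own spike secretion.

Stripped FBS can lack the cGAMP-degrading activity of ordinary FBS, though why is unexplained. With no active ENPP1 on the cells, expect roughly the input at 20 hours. Dilute both time points 1:50 and divide final by initial concentration. Treat cell-free wells identically, because only one product is documented. Recovery near 100% in both would need no secretion to explain it.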